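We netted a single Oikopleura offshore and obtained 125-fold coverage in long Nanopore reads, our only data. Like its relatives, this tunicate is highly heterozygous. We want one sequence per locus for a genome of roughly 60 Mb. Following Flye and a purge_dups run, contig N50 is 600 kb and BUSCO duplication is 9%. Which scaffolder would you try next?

Duplicates surviving a purge alongside short contigs suggest that divergent alleles are fragmenting the graph, so reassemble first. Using LAST and last-split, place your reads on the full draft, including the allelic contigs purge_dups flagged. Remove only reads assigned to those haplotigs and run Flye afresh. Cycle until none are flagged, adjusting cutoffs as filtered regions fall to half depth. Polish whichever round best combines long contigs, few duplicated BUSCOs and preserved completeness, even an earlier one. Evidence is sparse, so check the gain over your current assembly.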